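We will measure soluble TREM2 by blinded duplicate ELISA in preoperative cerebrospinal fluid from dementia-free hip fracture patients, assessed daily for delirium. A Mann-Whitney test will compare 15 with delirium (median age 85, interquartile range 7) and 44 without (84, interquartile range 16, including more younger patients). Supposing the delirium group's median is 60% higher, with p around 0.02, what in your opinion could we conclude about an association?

The obvious reading is that preoperative soluble TREM2 is higher in dementia-free hip fracture patients with delirium. Blinded duplicate measurements support that, and a rank test suits a skewed marker in groups of 15 and 44.

Age could undermine this, because soluble TREM2 tends to rise with age and the comparison group includes more younger patients. To explain the result, though, age would need a very steep effect. The medians differ by only one year, and the younger tail probably lowers the comparison group's average age by a few years at most. At a rough 1–2% rise per year, even a five-year gap would give about 5–10%, far short of 60%. Medians and ranks also limit the influence of a few particularly low values. Age adjustment might trim the estimate and shift the p value, but should leave most of the difference.

The straightforward reading holds. You could report an association between higher preoperative soluble TREM2 and delirium in these patients, with its size imprecisely estimated from 15 cases.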